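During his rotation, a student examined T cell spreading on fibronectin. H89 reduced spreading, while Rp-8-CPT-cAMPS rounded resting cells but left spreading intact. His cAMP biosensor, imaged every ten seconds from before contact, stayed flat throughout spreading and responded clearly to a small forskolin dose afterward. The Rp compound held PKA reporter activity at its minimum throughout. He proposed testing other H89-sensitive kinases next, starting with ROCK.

His proposal is sound. Rp antagonists can misleadingly fail when a stimulus raises the cAMP they compete with. Even Gi-linked CXCL12 raises it in CEM cells, partly by way of calcium, and in such cases one retests with a third to a quarter of the agonist. Here, however, a working sensor shows unchanged cAMP, and the cells spread with PKA suppressed. There is no extra competitor for a weaker coating to remove. He should proceed with a more selective ROCK inhibitor and vehicle controls at his existing fibronectin concentration.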